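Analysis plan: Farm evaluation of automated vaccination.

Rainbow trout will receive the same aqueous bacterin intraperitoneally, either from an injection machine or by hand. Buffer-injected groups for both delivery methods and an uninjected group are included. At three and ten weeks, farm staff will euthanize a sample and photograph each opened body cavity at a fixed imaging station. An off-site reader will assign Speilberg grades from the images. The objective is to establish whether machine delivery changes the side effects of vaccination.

Outcomes. The reader will additionally rate pigmentation and adhesions as two independent outcomes, from 0 to 3 for none, single, moderate and extensive. Speilberg grades alone could make the delivery methods look identical, because pigment contributes only at 5–6 and arises in trout without adhesions. Reading from photographs leaves that gap intact.

Acquisition. Staff will photograph the unopened abdomen for distension, avoid the puncture when cutting, and take a close view of the fat beneath it. They will document fluid and vaccine residue separately at the bench, since fluid can drain before imaging.

Microscopy. Cameras cannot show microscopic fibrin. The injection site with fat, spleen, anterior kidney, heart and liver will therefore be fixed from all sampled fish for hematoxylin and eosin and martius scarlet blue staining. Time-matched controls will define background findings.

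Statistics. Within each sampling, every score will undergo a Kruskal–Wallis test followed by Dunn's comparisons. All findings will appear as affected/examined counts.

Interpretation. Similar Speilberg grades will support conclusions about adhesions only. Pigment differences will be reported without a welfare claim, because the cost of small spots is unknown.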